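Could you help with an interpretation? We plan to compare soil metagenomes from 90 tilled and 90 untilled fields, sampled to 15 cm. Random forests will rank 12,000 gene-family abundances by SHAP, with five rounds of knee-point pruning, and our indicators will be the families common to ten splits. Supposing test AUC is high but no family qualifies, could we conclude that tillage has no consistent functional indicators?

Your indicators are defined by an intersection, which measures the steadiness of the selection procedure as well as the biology. When redundant variables trade places near a threshold, each run can predict well while the overlap between runs dwindles to nothing.

A gene family that responds to tillage everywhere could slip under the knee once and vanish from your report. Easy separation adds another route to loss, because successive pruning can shed responsive families without denting AUC. You could therefore be declaring indicators absent when your procedure had removed them.

Before concluding anything, test the importance metric. In human microbiome data, SHAP can leave an empty consensus where averaged Gini leaves a usable one, at much the same accuracy. Other labs report mixed results, and for soil this is only a suspicion.

Reuse your ten splits, average normalized Gini importance over 20 differently seeded forests per training set, and keep the families above the knee. For both metrics, count those selected ten times, at least eight times and at least once. Do this at every round, since the early lists may hold indicators that the later ones have lost.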